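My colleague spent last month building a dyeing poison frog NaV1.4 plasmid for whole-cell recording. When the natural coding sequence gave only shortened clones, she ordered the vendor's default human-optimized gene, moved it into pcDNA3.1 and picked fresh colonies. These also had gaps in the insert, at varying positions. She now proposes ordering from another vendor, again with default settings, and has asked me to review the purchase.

I would change the order. Default optimization aims at expression, so another vendor's version may also rearrange in E. coli. She should make divergence the goal, keeping the protein identical while choosing the synonymous codons least like the native ones and breaking ties away from her failed gene. After removing new repeats and promoter-like motifs, she should have it synthesized with automatic optimization disabled. Such recoding has stabilized poison frog NaV1.4, but the evidence is narrow, so she should regrow and fully sequence the plasmid before recording.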